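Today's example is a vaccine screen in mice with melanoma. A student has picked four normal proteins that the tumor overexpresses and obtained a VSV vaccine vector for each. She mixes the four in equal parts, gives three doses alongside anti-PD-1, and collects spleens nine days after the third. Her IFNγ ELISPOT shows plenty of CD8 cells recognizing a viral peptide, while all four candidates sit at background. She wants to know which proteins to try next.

CD8 responses to a VSV-encoded self-antigen can keep growing between days 10 and 30 after the last dose, just when you would expect contraction. Her viral peptide wells therefore cannot tell her whether she waited long enough. Mixing also cut each vector to a quarter dose, and at a reduced dose a real responder can be invisible early yet positive a few weeks later.

So she should keep her four proteins and repeat the experiment, with the deciding harvest booked for about day 30. Each harvest needs mice given anti-PD-1 alone, and mice given anti-PD-1 with an irrelevant vector at the same total dose. She subtracts unstimulated spots from stimulated spots, multiplies by a million, and divides by the CD8 cells plated. Anything that specifically beats that day's vector control stays. Anything still negative gets tested alone at full dose, again read late.

I should warn you that the evidence for this delay is narrow, and day 30 may not be the peak. An accompanying day 10 cohort will show her which way her own counts are moving.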